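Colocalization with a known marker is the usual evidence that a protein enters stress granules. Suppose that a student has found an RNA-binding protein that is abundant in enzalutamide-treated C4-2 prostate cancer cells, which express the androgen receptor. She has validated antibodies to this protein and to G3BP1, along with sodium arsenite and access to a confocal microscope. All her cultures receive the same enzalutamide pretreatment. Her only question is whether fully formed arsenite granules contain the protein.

A conventional exposure of 500 µM arsenite for 60 minutes serves this purpose well. A much gentler challenge, near 20 µM with early fixation, is needed when one asks whether the androgen receptor supports assembly under enzalutamide, because intense stress masks the delay caused by its knockdown. The student, however, is examining the contents of finished granules. She depletes nothing and compares no assembly rates, so there is no delay to mask. Large, plentiful granules simply make her measurement easier.

She should fix stressed and unstressed cultures together, permeabilize them, and label the two proteins with well-separated fluorophores. Singly stained samples will reveal bleed-through, and samples without primary antibody will reveal nonspecific secondary binding. Images should be single optical sections with no saturated pixels.

Granules are then outlined using the G3BP1 channel alone. For each cell, she divides the candidate's background-subtracted mean intensity inside those outlines by that in the surrounding cytoplasm. A ratio consistently above one across independent cultures supports recruitment to granules under this stress.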